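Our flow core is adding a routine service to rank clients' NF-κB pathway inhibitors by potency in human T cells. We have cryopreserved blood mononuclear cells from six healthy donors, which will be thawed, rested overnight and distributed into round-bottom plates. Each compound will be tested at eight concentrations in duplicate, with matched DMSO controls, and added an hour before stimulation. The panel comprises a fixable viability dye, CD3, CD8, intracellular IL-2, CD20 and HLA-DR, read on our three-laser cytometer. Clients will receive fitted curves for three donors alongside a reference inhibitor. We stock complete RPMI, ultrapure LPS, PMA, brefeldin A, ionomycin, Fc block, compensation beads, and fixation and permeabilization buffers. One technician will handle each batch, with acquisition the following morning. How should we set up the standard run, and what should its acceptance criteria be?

We need a stimulus that makes T cells produce IL-2 within hours. Ultrapure LPS would activate NF-κB in monocytes but leave T cells essentially negative, so PMA with ionomycin is the choice from our stock. PMA downregulates CD4, which does no harm because we can gate CD3-positive cells as CD8-positive or CD8-negative. Toxicity could masquerade as inhibition, but the viability dye and event counts should expose most of it, and running compounds alongside the reference in the same donors handles donor variation.

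The remaining risk lies in what the ranking means. IL-2 also needs NFAT and AP-1, so a calcineurin inhibitor would look potent. PMA enters at protein kinase C, so we should detect IKK inhibitors but will probably miss compounds acting on IRAK4 or near the TNF receptor. That defines the scope of the service without requiring a different assay.

We will plate about 200,000 rested cells per well, pretreat for an hour at a constant 0.1% DMSO, and stimulate for five hours with 25 ng/mL PMA, 1 µg/mL ionomycin and 5 µg/mL brefeldin A. Each plate carries unstimulated and stimulated vehicle wells and the reference curve. After viability staining, Fc block and surface staining, we fix, permeabilize, stain IL-2 and refrigerate in the dark overnight, then fit the percentage of live, CD20-negative T cells expressing IL-2.

As starting criteria, we will accept runs with at least 80% viability after resting, 5,000 live T cells per control well, IL-2 positivity below 1% unstimulated and above 20% stimulated, control duplicates within 20%, and a reference IC50 within threefold of its running geometric mean. We will exclude concentrations that reduce viability by more than a fifth against vehicle, and report potency as inhibition of PMA/ionomycin-induced IL-2.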